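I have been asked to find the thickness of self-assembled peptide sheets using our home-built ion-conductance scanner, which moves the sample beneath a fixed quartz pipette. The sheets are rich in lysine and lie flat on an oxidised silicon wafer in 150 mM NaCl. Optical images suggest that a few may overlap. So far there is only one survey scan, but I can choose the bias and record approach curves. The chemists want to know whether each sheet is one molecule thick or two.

The first thing to do is find a place where one sheet lies on another and measure that step. If both exposed faces carry the same charge, the pipette stands equally far from each, and the step is a true height.

A sheet-to-wafer step has no such protection, since the peptide is positive and the oxide is negative. Averaging two polarities will not rescue it. Standoff is highest near zero charge and drops for both signs, and flipping the bias roughly mirrors that curve. The leftover error could be as large as the molecular layer I am trying to count. Moving the sample instead of the pipette changes none of this.

I will image an overlap at +100 and −100 mV with a 99% setpoint, allowing 2–5 minutes after the switch. After levelling and aligning, I will subtract the images. If the sheet-on-sheet edge disappears, I can use that step.

If no overlap is usable, I will do the following.

1. I will read Δh = h(−100) − h(+100) from the sheet and wafer peaks in the difference histogram. This measures charge contrast, with σ_sheet − σ_wafer ≈ 5.8 Δh in mC/m² for Δh in nm.
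2. I will compute the standoff d(σ, V) from axisymmetric Poisson–Nernst–Planck approach curves across ±50 mC/m², with a surface mesh finer than the Debye length. This needs our pipette's radii, half-angle and wall charge, and it lets me confirm the 5.8 for quartz.
3. I will repeat approach curves on bare wafer at both biases, quickly to limit drift, and match their standoff difference to the model. That gives σ_wafer, and therefore σ_sheet.
4. I will calculate t = h(V) − d(σ_sheet, V) + d(σ_wafer, V) and report it beside both raw heights.

Support for this correction comes only from a few lipids on mica, and I should expect uncertainty of around a nanometre. Agreement between corrected polarities proves little. Before telling the chemists one layer or two, I will check a corrected value by atomic force microscopy at about 100 pN.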